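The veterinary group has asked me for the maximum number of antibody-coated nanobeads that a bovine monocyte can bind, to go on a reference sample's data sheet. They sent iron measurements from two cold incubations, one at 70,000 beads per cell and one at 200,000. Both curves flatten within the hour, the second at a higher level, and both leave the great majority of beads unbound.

The plateau moves with dose, which a full surface would not allow. Perhaps only a small fraction of the beads bind well and get used up, so even the higher curve could be well short of capacity. I will give the cells 30 cold minutes with beads, spin them down, swap in an unused suspension, and repeat until washed samples show no further gain. That level goes on the sheet. I cannot assume this carries over to cattle, so I will include antigen-negative cells and a single incubation of equal total dose and length.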